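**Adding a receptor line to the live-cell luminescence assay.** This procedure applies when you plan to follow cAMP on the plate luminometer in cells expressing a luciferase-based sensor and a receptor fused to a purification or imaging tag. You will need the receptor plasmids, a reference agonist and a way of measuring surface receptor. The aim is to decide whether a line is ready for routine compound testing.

1. Tag A2A at its N-terminus. In stable HEK293 lines, a C-terminal protein G/streptavidin-binding peptide cassette raises its agonist requirement about 20- to 30-fold over N-terminal placement.
2. Test any new receptor, tag or cell type, because that pattern isn't established elsewhere.
3. Match tagged and untagged lines for surface expression, since receptor abundance alters potency.
4. Read full agonist curves side by side, because tight antagonist binding and a bright saturating response can both hide lost potency.
5. Treat a rightward shift exceeding repeat and clone variation as impaired signalling, and replace that construct.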